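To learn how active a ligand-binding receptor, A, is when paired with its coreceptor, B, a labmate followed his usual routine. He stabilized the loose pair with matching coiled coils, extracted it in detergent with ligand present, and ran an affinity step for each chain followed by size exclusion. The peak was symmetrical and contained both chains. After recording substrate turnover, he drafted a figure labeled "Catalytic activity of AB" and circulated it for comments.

The label claims more than he has shown. If ligand makes A form a stable homodimer, AA may persist through all those steps, possibly in amounts similar to AB. How it survives, and how often, is not well established. Neither peak symmetry nor the presence of both chains excludes it.

Calling the rate a conservative estimate would not help. In an equal mixture, AB might produce all the product or none, so its turnover could be double the plotted value or zero. For now, the legend should say that this is the preparation's activity and that the homodimer contribution is unknown.

The essential addition is a measurement of composition. Calibrated fluorescence or quantitative mass spectrometry on the assayed material will give R, the moles of A per mole of B. With AA and AB as the only species, the fraction of AB is f = 2/(R + 1). Pure AB gives R = 1, and an even mixture gives R = 3. He should also compare early and late fractions for drift.

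Two checks support that number. Gel filtration of differently colored fluorescent subunits, with and without ligand and coils, will show whether AA assembles easily while AB depends on the tether. Cryo-EM classification that admits both dimers will approximate their abundance, as long as he tallies particles before dropping classes.

He should next disable each dimer separately. For EGFR/HER2, exchanging EGFR's dimerization arm for a flexible linker disrupts the homodimer without losing HER2 binding or HER2 phosphorylation in cells. Exchanging HER2's arm impairs both and serves as the negative control. Other pairs require their own mutations, and any purified variant needs its composition checked afresh.

Last, he should measure AA turnover under the same conditions. If the dimers act independently, turnover per total dimer is k_obs = f × k_AB + (1 − f) × k_AA, so k_AB = [k_obs − (1 − f) × k_AA]/f. His error bars should include the uncertainty in f, and he should test the answer against the homodimer-deficient sample. The revised figure should specify tethered complexes in detergent, which may behave differently from receptors in cells.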